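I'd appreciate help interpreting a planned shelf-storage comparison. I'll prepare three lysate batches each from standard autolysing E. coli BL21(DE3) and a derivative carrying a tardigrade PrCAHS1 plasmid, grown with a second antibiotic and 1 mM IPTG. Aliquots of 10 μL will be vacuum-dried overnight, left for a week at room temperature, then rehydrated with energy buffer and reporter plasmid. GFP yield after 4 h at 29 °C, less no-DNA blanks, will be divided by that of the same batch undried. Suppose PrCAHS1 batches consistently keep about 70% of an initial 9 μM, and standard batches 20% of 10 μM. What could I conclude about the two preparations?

My first thought is that dividing by undried activity works for ordinary lysates because they start with comparable capacity and GFP yield falls when that capacity is damaged. Does a lysate burdened with an extra plasmid, antibiotic and induction still behave that way? A very weak extract might retain a flattering percentage of very little. Here, though, the starting yields are 9 and 10 μM, only 10% apart, while the stored yields are about 6.3 and 2 μM. Even dividing both by 10 μM gives 63% against 20%, so a lower baseline cannot explain the gap.

Next I wonder about the four-hour endpoint. Cell-free reactions can plateau as resources run out, allowing a damaged, slower lysate to catch up. Both preparations receive the same fresh energy buffer and reach similar undried yields, so the PrCAHS1 lysate would need roughly threefold hidden spare capacity to create this difference from equal damage. Nothing here suggests that, although I would describe the 70% as retained yield, since it needn't mean that 70% of the ribosomes survived.

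Finally, I ask what else comes with the derivative. Induction and plasmid carriage can change chaperones, metabolites and, in BL21(DE3), T7 polymerase levels. These could contribute to storage performance. That matters for assigning the mechanism, but they are part of the preparation being compared, so they don't undermine the comparison itself.

I would conclude that the PrCAHS1 preparation withstands vacuum drying plus a week at room temperature substantially better, retaining 3.5 times the fraction of its yield and making about three times as much GFP afterwards, at little cost to fresh performance. Protection by PrCAHS1 is the likeliest explanation. To attribute it specifically to that protein, I would use an identically induced control expressing an unrelated protein, or add purified PrCAHS1 to standard lysate.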